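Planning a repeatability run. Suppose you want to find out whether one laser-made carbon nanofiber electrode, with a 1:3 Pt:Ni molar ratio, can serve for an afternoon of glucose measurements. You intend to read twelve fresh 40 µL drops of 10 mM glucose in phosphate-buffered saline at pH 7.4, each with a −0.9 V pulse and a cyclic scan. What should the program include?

Symptom to expect: With only the pulse and scan, identical drops give progressively smaller oxidation currents. The negative pulse does not prevent this decline.

Remedy: End each scan with 60 s at −0.2 V versus Ag/AgCl, leaving the used drop in place. Swap in fresh solution afterward, before the next pulse. Holding at 0 or +0.2 V is less effective.

Assessment: Compare raw currents, because a peak ratio can look stable while the signal fades. Program the hold from the first drop onward, and judge repeatability with it in place.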